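A cell placed on the wrong branch of a frozen lineage tree has to stay there. When only the branch lengths are refitted, the estimated growth rate can be greatly inflated, possibly because accommodating such cells pushes divisions towards the beginning of the culture.

A molecular energy model can be similarly trapped. Pinning its single-atom terms to the average training energy declares loose atoms as stable as bonded ones. It fits familiar shapes well but may turn unfamiliar barriers into drops, probably for want of a deep binding well. Both models seem to repair a locked mistake by distorting something else.

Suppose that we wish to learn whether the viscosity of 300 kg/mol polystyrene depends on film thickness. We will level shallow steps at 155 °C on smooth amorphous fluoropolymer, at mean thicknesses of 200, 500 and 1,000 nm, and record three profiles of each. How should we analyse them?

Any analysis must specify a boundary condition that the profiles don't display, and if it is locked wrongly, the fitted quantity will compensate. Here the slip length stands where the tree and atomic terms stood, and viscosity takes the strain. Zero slip would give viscosities about six, three and two times too low, mimicking a thickness effect.

Allowing a token 30 nm won't help, since that suits only short chains. Even in slow levelling, this system's slip length reaches a plateau of 300–350 nm above roughly 100 kg/mol, on the scale of monomer size times monomers between entanglements.

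Because one profile cannot reliably distinguish slip from fluidity, pair each film with an identical one on bare silicon in the same oven. Fit those with zero slip, and judge thickness dependence from them. Then fix each pair's ratio of surface tension to viscosity and fit only slip on the fluoropolymer. All three thicknesses should give about 340 nm.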